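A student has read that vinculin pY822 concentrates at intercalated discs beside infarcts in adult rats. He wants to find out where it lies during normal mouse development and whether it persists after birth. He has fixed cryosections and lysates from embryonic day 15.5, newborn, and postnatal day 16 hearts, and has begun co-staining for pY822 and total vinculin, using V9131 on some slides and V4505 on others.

Measure pY822 throughout each cardiomyocyte, and judge its authenticity and position independently of either total vinculin stain.

Question 1. Why should he not simply look where vinculin staining is brightest?

Both monoclonals reveal adhesions, yet neither labels the cytoplasmic puncta that account for most pY822 staining in fixed developing mouse heart. Searching only within their pattern would exclude the bulk of the real signal, and switching from one to the other would not help. A conformational change might obscure their epitopes, but this is a hypothesis, and there is no established overlap coefficient to aim for. The junctional pattern in rats reflects adult injury and does not predict normal development.

Question 2. What would show that puncta seen only in the phospho-channel are genuine?

They should vanish when the phospho-epitope is absent. His best test is to stain newborn wild-type and Y822F hearts together, because the mutant cannot be phosphorylated at that residue. Without those animals, he can treat sections with phosphatase and try a second phospho-antibody, while acknowledging that the evidence is weaker. Poor colocalization alone does not mean the staining failed.

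Question 3. How should he determine location and the change with age?

He should mark cardiomyocytes with alpha-actinin and junctions with N-cadherin, then capture whole cells in high-magnification confocal planes or very thin projections. His figure needs individual channels, an overlay, and enlargements that include both cytoplasm and border.

After setting thresholds on negative controls and subtracting background, he should measure pY822 over the whole cardiomyocyte area. Mean junctional intensity divided by mean cytoplasmic intensity gives the localization, with values below one favoring cytoplasm. Pixelwise division by total vinculin cannot give the proportion phosphorylated.

He should expect abundant signal at the two younger stages and little at day 16, as in uninjured adults. On denaturing blots of his lysates, the phospho-to-total band ratio should decline in parallel.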